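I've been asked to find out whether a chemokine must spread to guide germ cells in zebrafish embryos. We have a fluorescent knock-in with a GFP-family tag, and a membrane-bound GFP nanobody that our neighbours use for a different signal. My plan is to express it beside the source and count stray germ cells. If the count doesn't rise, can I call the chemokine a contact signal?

I can't from the count alone. In worms, a trap that catches one ligand fails to visibly catch another, leaving migration normal although dispersal is required. I shouldn't assume either outcome for my fish pairing. I'll first image the neighbouring tissue with and without the trap, alongside the signal it is known to catch. If chemokine accumulates, I'll measure depletion in germ cells before interpreting counts. If it doesn't, I'll set the counts aside and try its receptor as a sink, checking capture and depletion again, or tether the endogenous chemokine and include an activity control.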